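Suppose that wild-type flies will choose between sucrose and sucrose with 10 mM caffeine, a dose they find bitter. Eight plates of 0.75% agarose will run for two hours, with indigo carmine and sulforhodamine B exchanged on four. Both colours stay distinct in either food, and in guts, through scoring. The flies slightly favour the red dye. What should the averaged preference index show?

Because the deterrent is mixed with the label that records its consumption, first ask whether missing colour could be mistaken for refusal. That requires a label to lose visibility in one food. It happens with papaverine, which obscures indigo carmine over time and so exaggerates avoidance unless it is always paired with red.

Here both colours last until the flies are counted, so caffeine meals register in either arrangement. The swap can therefore do its ordinary work. Calculate (caffeine only − plain only)/(all feeders) for each plate. Expect somewhat weaker avoidance with red caffeine and stronger avoidance with blue. Average the two arrangements, and read the negative index as caffeine avoidance.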